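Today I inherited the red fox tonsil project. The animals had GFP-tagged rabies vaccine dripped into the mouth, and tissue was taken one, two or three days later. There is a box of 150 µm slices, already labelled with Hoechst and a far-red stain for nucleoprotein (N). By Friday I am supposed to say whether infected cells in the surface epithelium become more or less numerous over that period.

The series runs past day 1, which is when the markers stop agreeing. N keeps building up, and some brightly stained cells show no GFP. If I insist on green, I could manufacture a decline.

So I will search in far-red, set my cutoff from unvaccinated and secondary-only slices, and count nucleated cells with cytoplasmic N above it per total volume searched. GFP goes in a separate column afterward. The shortfall has only been described qualitatively, so I need my own daily tally of N-positive cells without GFP.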